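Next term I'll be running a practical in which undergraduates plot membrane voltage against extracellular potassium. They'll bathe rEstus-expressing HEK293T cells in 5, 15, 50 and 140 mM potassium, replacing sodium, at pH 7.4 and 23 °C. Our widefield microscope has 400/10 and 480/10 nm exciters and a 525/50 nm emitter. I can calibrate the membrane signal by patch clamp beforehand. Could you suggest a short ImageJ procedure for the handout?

Build the handout around where students draw. Left alone, they'll lasso whole cells in the 480 nm picture and unknowingly collect interior spots that glow at 400 nm. That makes F480/F400 too small and their plotted voltages too positive. Give them these instructions:

1. In each solution, capture six image pairs at 1 s per wavelength. Average the last five.
2. Draw a narrow segmented line along a cell's edge, and display it on both averages. Keep only lengths with a clear membrane and no spots in either picture.
3. Save the selection in the ROI Manager so that you measure identical pixels in both images. Measure a nearby cell-free area in each too.
4. Work out R = (F480 − background480)/(F400 − background400).

Prepare your calibration with those very steps on the class microscope, fitting R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Put the constants in a spreadsheet that returns V = Vhalf − k·ln[ΔR/(Rmax − R) − 1] and flags ratios close to a plateau. Then have students plot mean voltage against the logarithm of potassium concentration.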